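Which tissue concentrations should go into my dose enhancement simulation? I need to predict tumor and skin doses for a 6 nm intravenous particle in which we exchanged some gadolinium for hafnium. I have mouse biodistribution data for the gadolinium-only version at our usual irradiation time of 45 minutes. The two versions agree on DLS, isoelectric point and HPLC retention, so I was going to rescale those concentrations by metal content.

**Top answer:** You need fresh concentrations, because rescaling assumes unchanged pharmacokinetics, which your assays cannot establish. DLS may hide a 1–2 nm processing shift, potentially enough near the kidney's 6–8 nm cutoff to delay clearance and make you underestimate skin dose. Compare sizes by Taylor dispersion analysis. Since size is an unproven predictor here, also measure both versions in blood, tumor and skin at 45 minutes, 1, 4 and 24 hours and one week. Simulate, and irradiate, at a time when blood and skin are low and the tumor remains loaded.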